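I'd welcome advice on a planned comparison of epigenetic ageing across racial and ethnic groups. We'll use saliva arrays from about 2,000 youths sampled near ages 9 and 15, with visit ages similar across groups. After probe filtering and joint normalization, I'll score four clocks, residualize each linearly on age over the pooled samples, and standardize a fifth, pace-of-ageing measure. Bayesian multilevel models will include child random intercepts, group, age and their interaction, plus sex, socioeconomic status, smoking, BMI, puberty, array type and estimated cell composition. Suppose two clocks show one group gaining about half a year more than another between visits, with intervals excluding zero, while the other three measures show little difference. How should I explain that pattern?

The first thing I'd consider is whether residualizing beforehand could create the difference. It subtracts the same age line from everyone, so with similar visit ages, both groups lose the same amount and their difference in change is preserved. Your model also includes age, which absorbs that shared slope. Raw clock ages would give essentially the same interaction, so this step doesn't explain the pattern.

Disagreement among the measures is unsurprising. They use largely different CpGs, were trained on different targets, such as chronological age, mortality risk or pace of physiological decline, and differ in reliability in children's saliva. Report all five interactions with their intervals, since an estimate near zero with a wide interval may still be compatible with a similar effect.

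I would describe this as a modest, clock-specific divergence: one group gained about half a year more epigenetic age over roughly six years on two clocks, after adjustment, with little evidence of divergence on the other three measures.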